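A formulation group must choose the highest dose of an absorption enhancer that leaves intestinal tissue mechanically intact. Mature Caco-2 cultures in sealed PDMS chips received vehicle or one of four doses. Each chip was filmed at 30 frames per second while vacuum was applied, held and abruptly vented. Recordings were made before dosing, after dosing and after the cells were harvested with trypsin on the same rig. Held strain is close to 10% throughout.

In such recordings, tissue too soft to alter the held stretch can still slow the recoil considerably.

**1. Does equal strain justify choosing the top dose?**

It does not, because PDMS sets that strain. Recovery time is roughly total damping divided by total stiffness, and mature epithelium may add enough damping to make it about half again as long.

**2. What should decide the dose?**

Confirm that steady strain is linear in pressure. Fit each release, after any instant jump, to ε(t) = ε_rest + A·exp(−t/τ). Use each chip's harvested recording, verified free of cells, as its baseline. The share of tissue signal retained is (τ_after − τ_bare)/(τ_before − τ_bare). Choose the highest dose below the point where this share drops relative to vehicle, provided that scatter among releases and chips is small enough to reveal a meaningful loss.

**3. What needs confirming before the group commits?**

Not every laboratory sees this slowing. Check that undosed tissue clearly recoils more slowly than bare chips, and image junctions in fresh chips at the chosen dose.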